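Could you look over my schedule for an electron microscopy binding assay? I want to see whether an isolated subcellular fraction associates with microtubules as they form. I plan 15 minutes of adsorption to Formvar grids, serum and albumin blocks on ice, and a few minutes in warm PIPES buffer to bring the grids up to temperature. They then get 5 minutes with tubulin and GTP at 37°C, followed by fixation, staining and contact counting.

Replace the warm buffer step with a second block. Film that was blocked only on ice can be adhesive toward microtubules at 37°C, and anything stuck next to a particle will look bound to it. If warming opens fresh sites, as is suspected but unproven, buffer leaves them uncovered.

1. Keep your cold blocks, and rinse in cold tubulin buffer.
2. Incubate on 10% goat serum for 15 minutes at 37°C. Include protease inhibitors at 1:100 in both serum steps.
3. Rinse briefly, place on cold tubulin with GTP, and continue at 37°C as planned.
4. Before scoring, compare microtubule counts on empty grids with no blocking, cold blocking, and cold plus warm blocking. This confirms assembly and shows how much the step matters in your hands. Prolong the warm block if the last set is not nearly bare.
5. Judge your contact fraction against similarly sized latex beads treated identically. Also inspect tubulin alone for confusable particles, and your fraction with GTP alone for damage.

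Report any excess over beads as association, leaving open whether microtubules were captured or nucleated.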